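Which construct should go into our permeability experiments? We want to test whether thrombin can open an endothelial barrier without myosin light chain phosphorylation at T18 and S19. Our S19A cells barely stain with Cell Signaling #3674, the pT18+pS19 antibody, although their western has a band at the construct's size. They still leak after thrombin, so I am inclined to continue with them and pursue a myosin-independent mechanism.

Those results arise because S19A can still be phosphorylated at T18, which #3674 detects on blots but barely reveals by immunofluorescence. Either single mutant can support barrier disruption, so your leak does not establish myosin independence.

Use T18A/S19A for the permeability test. First run stimulated wild type, both single mutants and the double mutant on Phos-tag blots with #3674 and total-MLC antibodies, including a vector control. Among the introduced proteins, expect #3674 to detect only wild type and S19A, with S19A at the one-phosphate position.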